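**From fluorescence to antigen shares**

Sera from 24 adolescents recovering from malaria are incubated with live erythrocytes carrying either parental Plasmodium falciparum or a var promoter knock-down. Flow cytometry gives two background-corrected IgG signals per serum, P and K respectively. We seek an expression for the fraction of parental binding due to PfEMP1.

First obtain a third signal, T, from knock-down cells digested with 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibited and washed.

To see why, write P = A + B, where A is PfEMP1 binding and B is everything else. Knock-down apparently leaves a residue R, so K = R + B. Thus (P − K)/P falls short by R/P, and R can rival B.

Mild digestion removes sensitive PfEMP1 but, unlike 1 mg/mL, reportedly preserves RIFINs. Hence T ≈ B, giving **A/P ≈ (P − T)/P**. Support for this approximation is limited, so compare T with a matched SBP1 knockout where possible.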